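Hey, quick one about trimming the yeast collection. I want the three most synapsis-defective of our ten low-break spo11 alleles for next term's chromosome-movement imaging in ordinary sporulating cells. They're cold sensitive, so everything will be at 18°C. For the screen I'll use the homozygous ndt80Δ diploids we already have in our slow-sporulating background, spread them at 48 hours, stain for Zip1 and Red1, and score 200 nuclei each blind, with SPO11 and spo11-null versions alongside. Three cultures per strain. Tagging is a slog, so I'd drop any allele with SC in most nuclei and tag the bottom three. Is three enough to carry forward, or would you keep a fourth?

Whether three is enough depends on whether this screen ranks the alleles as they will behave during imaging. Cold sensitivity is handled if both experiments run at 18°C. Three cultures and 200 blindly scored nuclei should make sampling noise small, and Red1 helps separate failed synapsis from failure to enter meiosis.

The difference that bothers me is ndt80Δ. Ordinary cells eventually turn on Ndt80, stop making breaks and leave prophase, whereas these cells stay there. Chromosomes that have not synapsed remain competent for further breaks, so a weak Spo11 can keep working until it has made enough. An allele that synapses poorly in a normal meiosis could therefore show extensive SC after an arrest. Low break numbers also give the checkpoint little reason to grant ordinary cells the same extra time.

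Could the slow background and the cold make 48 hours too early for that catching up? They might reduce it, but I don't know the timing here, and any nucleus that would otherwise have exited gets extra opportunity. The controls would not tell me, since SPO11 should synapse and the null should fail either way. Only the intermediate alleles would shift, possibly by different amounts. I think there is a substantial risk of discarding useful alleles under the rule about SC in most nuclei, though the very weakest may still stand out.

A fourth allele picked from the same ranking would not fix that. Before dropping or tagging anything, I would screen the ten in NDT80 diploids at 18°C, with the same controls, spreading at several times across prophase and scoring SC extent among Red1-positive nuclei. Restoring NDT80 is extra work, but probably less than tagging the wrong strains. Then carry forward the bottom three, which should be enough.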